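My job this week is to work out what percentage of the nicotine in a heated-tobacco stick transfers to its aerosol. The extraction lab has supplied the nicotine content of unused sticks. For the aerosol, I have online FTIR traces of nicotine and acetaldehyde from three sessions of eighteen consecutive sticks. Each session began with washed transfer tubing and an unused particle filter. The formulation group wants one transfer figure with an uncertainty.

The numerator needs care. Condensate collecting in the tubing and filter can take up more nicotine as a session proceeds, so settled late readings could make transfer look falsely poor. I'll plot each stick's integrated yield and how far its nicotine peak trails acetaldehyde. Starting at stick one, I'll keep only those before the gap widens or yield slips, perhaps three or four, though my traces must decide. Each session's retained mean, divided by unused-stick content and multiplied by 100, gives percentage transfer. I'll report the mean and spread of those three values.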